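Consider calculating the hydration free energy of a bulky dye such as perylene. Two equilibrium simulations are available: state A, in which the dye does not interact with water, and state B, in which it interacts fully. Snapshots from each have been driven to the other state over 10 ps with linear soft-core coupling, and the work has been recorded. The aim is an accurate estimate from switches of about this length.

Linear coupling lets water remain inside the emerging dye until it is driven out irreversibly. Enveloping distribution sampling reduces this lag through feedback. Retain the soft cores and use

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))],

where β = 1/kT. With ΔU = U_B − U_A, the forces of B carry the weight λ/[λ + (1−λ)exp(sβ(ΔU−E))]. When s is negative, trapped water raises this weight by keeping ΔU above E, and the cavity forms sooner.

Obtain the end-state means μ and standard deviations σ of ΔU from the same potentials, ensuring that singular overlaps do not dominate. Choose E(λ) = (1−λ)μ_A + λμ_B and s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Drive λ linearly each way, including the offset's motion in the work. The hydration free energy is the Bennett acceptance ratio estimate plus E(1).

Because experience is limited to one force field, verify that half the summed mean works falls below its linear-coupling value, and adjust the factor −10 accordingly. Poor overlap between forward and negated reverse work still calls for slower switching.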